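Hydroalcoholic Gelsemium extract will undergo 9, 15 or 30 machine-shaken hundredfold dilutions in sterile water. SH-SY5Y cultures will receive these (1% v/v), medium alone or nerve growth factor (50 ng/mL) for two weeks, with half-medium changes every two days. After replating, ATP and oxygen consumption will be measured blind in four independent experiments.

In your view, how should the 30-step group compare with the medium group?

Each hundredfold step retains one percent of the previous solution, so 30 steps dilute the extract by a factor of 10^60. Even a generous starting amount of one mole of dissolved material contains only about 6 × 10^23 molecules, and the expected number remaining falls below one by the twelfth step. By step 30, neither the plant alkaloids nor the original ethanol remain. Shaking does not preserve their effects, since the hydrogen-bond arrangements in liquid water turn over in picoseconds. This group effectively receives sterile water.

The medium group does not receive that water, so it is worth asking whether two weeks of additions could shift metabolism. Adding 1% water lowers nutrients and salts by 1%, or roughly 3 mOsm/kg out of 300. That is comparable to ordinary variation from evaporation or between medium batches, and cells readily accommodate it. It also does not build up, because replacing half the medium with fresh medium containing 1% water leaves the proportion at 1%. Any extra gas dissolved during shaking equilibrates in the incubator, and traces shed by the vessel are diluted another hundredfold in the culture. The vehicle is too small a disturbance to produce an appreciable change in these assays.

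The 30-step group should therefore be indistinguishable from the medium group in both ATP and oxygen consumption, within experimental scatter. Individual experiments will fall a little above or below the control because of replating and measurement variation, but there should be no reproducible direction across the four. Nerve growth factor is present at a biologically active concentration and may shift the readings, depending on how responsive these cells are, while the 30-step cultures should behave as untreated cells.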